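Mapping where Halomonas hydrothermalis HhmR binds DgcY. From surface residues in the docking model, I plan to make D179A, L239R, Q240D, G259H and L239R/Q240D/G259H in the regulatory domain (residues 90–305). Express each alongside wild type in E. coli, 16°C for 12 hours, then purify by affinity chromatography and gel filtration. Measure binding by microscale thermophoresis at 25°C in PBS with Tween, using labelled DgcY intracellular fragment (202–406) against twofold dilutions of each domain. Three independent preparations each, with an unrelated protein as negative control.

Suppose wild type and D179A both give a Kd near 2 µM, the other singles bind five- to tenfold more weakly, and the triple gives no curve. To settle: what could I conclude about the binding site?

If this experiment pointed to the wrong site, the likeliest cause would be substitutions that damaged the domain. The unrelated protein tests nonspecific binding, independent preparations would reproduce a folding defect, and D179A shows only that one other position tolerates change. L239R could disturb a partly buried side chain, and G259H could strain a turn that needs glycine.

The damage would have to be substantial, however. For an inactive fraction to explain a five- to tenfold shift, roughly 80 to 90% of each preparation would have to be unable to bind. These are predicted surface positions, expression is cold, and the assay is at a mild 25°C. Gel filtration should expose or remove most aggregated or grossly unfolded material. Three separate mutants all being mostly misfolded while eluting like wild type is unlikely. Local rearrangement is more plausible, especially for G259H, but would still tend to implicate the same neighbourhood.

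The triple mutant's missing curve could also look like structural collapse, yet it needs no such explanation. If the single effects are independent, they multiply to 125- to 1,000-fold, giving a Kd of roughly 0.25 to 2 mM, probably beyond the titration. It should be reported as no detectable binding up to the highest concentration tested.

The reasonable conclusion is that the surface containing L239, Q240 and G259 contributes to DgcY binding and probably forms part of the interface, while the D179 side chain is dispensable. Wild-type-like elution profiles should accompany that claim, and circular dichroism or a thermal melt would strengthen it cheaply. Because the substitutions add charge or bulk, they locate a patch without proving that each native side chain makes a favourable contact. They support the docking model's location for the site, but do not establish its exact pose.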